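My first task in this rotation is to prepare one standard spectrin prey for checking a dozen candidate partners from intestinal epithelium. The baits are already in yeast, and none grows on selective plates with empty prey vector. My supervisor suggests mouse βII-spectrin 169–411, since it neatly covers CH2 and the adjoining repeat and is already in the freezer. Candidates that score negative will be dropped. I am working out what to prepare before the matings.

One prey won't justify discarding anything. Although the freezer clone lacks CH1, it still begins with the CH2 helix that can damp binding almost to background. Respecting the domain edge could cost us good candidates.

So I'll also amplify 185–411, intentionally leaving that helix off, and mate every bait with both versions. I'll score the pairs side by side as 3-aminotriazole rises from 0 to 200 mM. Masked partners should favour the shorter prey, while those needing an unbroken CH2 should favour the original. Any new hits will need specificity controls.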